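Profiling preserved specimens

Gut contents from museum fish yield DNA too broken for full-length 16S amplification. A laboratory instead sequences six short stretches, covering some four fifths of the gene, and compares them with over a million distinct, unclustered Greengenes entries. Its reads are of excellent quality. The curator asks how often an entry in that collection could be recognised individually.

The telling word is "unclustered". Such a collection retains near twins, and any twin differing solely in the unread fifth makes an entry unrecognisable. Expect roughly two entries in five to be unique, versus one in five for V4. Candidate lists become far shorter, but usually still hold several names.

These proportions are established for only one panel. To check another, predict every entry's amplicons, keep the sequenced bases between the primers, and group identical six-region patterns, including failed regions. Divide the number of amplified, single-member groups by the total number of entries.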